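To judge whether a gene protects plants from a virus, researchers score symptoms. A gene may greatly reduce yellowing yet leave the leaves curled, and a combined score then suggests little protection. Scoring each symptom reveals the benefit.

To compare how cell lines digest their surroundings, microscopists count holes in fluorescent gelatin. Holes away from cells, probably made by released enzyme, can change much more than those beneath cells, and one total understates this. Both jobs go wrong when unequal responses are combined.

**Exercise**

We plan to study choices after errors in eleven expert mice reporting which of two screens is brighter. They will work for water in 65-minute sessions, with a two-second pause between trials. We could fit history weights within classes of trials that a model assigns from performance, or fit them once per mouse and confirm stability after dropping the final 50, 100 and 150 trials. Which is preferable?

**Solution**

The second route yields one figure for trials that may differ in kind. Whenever components disagree, combining them drags the response of interest towards zero, or past it if the opposition is strong enough.

The engaged response to errors is the counterpart of yellowing or distant holes. Disengaged runs to one side can dominate the error weights much as curling dominates the score, and can turn true switching into apparent repetition. Episodes in mid-session survive all three cuts, so agreement between the cuts offers false comfort.

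Take the first route as the primary analysis. Fit a GLM-HMM, a model of hidden choice states, comparing one to four states on held-out sessions. Recognise engagement by a steep psychometric curve, assign trials above 0.8 posterior probability, and fit each class with its original lags. Positive error weights that scarcely fade, or repetition that builds through an error run, indicate remaining contamination. Leaves and holes can be classified by sight, but these classes come from the choices being analysed, so also run simulated state-changing mice without history effects through the procedure, and require any switching to exceed theirs.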